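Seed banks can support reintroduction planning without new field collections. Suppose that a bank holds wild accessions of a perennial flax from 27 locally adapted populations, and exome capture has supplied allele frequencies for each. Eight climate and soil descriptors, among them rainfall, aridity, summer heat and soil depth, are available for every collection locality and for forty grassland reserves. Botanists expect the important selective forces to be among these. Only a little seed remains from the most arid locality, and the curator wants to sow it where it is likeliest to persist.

A hasty ranking could put suitable reserves near the bottom. Fitting all eight descriptors together asks 27 accessions to separate influences that nearly always occur together. The resulting coefficient errors probably inflate some reserves' scores much more than others, and the order can be poorer than one made without genetics. Fitting descriptors singly counts their common effects repeatedly, but tends to sacrifice less accuracy.

Begin by centering and scaling the descriptors across collection localities to form X, and transform the reserves with the same constants. Build the frequency matrix Y from all L SNPs that meet quality and frequency thresholds, without screening for outliers. Inspect a PCA of Y to choose K, the number of latent factors.

Next comes the decisive operation. Give each descriptor k its own latent factor mixed model, using the R package LEA:

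`lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`

Assemble the outputs into an L-by-8 matrix B. For each reserve, subtract the source's scaled environment from the reserve's to obtain d, and compute the geometric genomic offset, dᵀBᵀBd/L. Use the whole matrix, since a total of eight separate offsets omits the terms linking descriptors. Sort the reserves from lowest offset to highest.

Because the case for this procedure rests on simulation, construct two comparison rankings. One uses squared Euclidean environmental distance. The other jointly fits the leading environmental principal components, covering about 95% of variance, with reserves projected onto them. Recalculate all three with each accession withheld, and report disagreement as uncertainty.

The component approach deserves more consideration if the descriptors are merely highly correlated proxies, where single fits are unproven. Truncation may discard causal information, however, and retaining every component just recreates the joint fit. Finally, expect weaker predictions for seed from environmentally average localities, and never interpret an offset as a probability of persistence.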